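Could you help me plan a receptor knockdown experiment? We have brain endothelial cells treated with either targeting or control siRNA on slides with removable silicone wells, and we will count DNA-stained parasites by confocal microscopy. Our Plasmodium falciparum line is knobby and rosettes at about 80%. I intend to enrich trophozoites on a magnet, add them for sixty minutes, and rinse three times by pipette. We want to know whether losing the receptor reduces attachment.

Replace the enriched trophozoites with unpurified rings, and let them mature on the monolayers overnight. They will then be touching endothelium before they can rosette. With your line, magnet-purified cells are likely to form large clumps that fail to attach, while unpurified trophozoites are probably masked by their rosettes. Both groups could read as background.

1. Confirm at least 60% rosetting one cycle earlier.
2. Add synchronized rings at 5% parasitemia and 1% hematocrit, omitting heparin from the endothelial medium.
3. Hold at 37°C in 5% CO₂ until pigmented trophozoites appear the next day.
4. Skip the pipette rinses, which can detach these fragile contacts. Peel off the wells and leave the slide inverted on spacers in warm, bicarbonate-free RPMI, pH 7.2, for half an hour.
5. Fix, stain, and compare cells per mm² over at least ten preset positions. Verify that bound cells carry the rosetting PfEMP1 variant.

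This has not worked in every lab, and few lines have been examined. Before spending siRNA, pilot ring and trophozoite starts on untreated cells, including nonrosetting binders and nonbinders.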